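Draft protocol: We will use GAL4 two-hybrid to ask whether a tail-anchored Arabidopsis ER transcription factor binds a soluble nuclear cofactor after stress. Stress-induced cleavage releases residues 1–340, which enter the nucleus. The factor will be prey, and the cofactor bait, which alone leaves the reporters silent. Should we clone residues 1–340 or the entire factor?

Comments: Self-activation is the usual worry, but this bait is silent. The shorter construct does resemble tests in which a detached piece loses support from its neighbours, as when a lone HIV envelope subunit misses antibodies that possibly prefer the assembled envelope. Deleting an ER protein's anchor can likewise erase a two-hybrid signal, which normally argues for full-length fusions.

That requires the anchor to be present during the natural encounter. Here the plant removes it first, and the cofactor has none. The fragment is the molecule you care about.

1. Fuse the activation domain to the N-terminus of residues 1–340.
2. Test it against the cofactor, with empty-vector controls.
3. Score histidine and adenine selection.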